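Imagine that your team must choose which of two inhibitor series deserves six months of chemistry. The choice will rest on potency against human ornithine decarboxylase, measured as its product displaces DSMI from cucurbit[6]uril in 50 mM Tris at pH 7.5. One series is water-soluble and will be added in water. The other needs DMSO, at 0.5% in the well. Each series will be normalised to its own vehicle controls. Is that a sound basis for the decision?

It is not, because the second series would be measured with very little assay window. By window I mean the gap between readings with and without product. DMSO dims this host-dye complex with no enzyme present. It probably competes for the cavity, although it might dim the dye while it is still bound, and the remedy works either way. Expect about half the signal to be gone near 0.05% DMSO, and most of the window at 0.5%.

You may object that the controls contain DMSO too. They do, and that corrects an offset. But stretching a tiny gap onto a scale of zero to one hundred stretches the noise with it. You would be comparing well-defined potencies with poorly defined ones.

So keep the reaction apart from the detection, in four steps. First, preincubate 1 µL of inhibitor stock with 99 µL of enzyme at 178 ng/mL for 15 minutes at 37 °C. Second, add 100 µL of 200 µM ornithine, still at 37 °C. Third, transfer timed 2 µL samples into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI. This is the step that matters most, because it takes DMSO down to 0.005%. Fourth, wait more than 10 minutes in the dark and read.

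You can widen the window further by using 10 mM Tris, though that change alone will not prevent the interference. The tolerable DMSO level may shift with buffer or reporter concentrations, so check your final mixture without enzyme, with and without product.

What about the water-soluble series? On its own, it could stay in a continuous one-well assay. But IC50 values can shift between formats, and your purpose is a comparison. Put both series through the transfer procedure with matched vehicle, confirm that product is detectable and the Z-factor exceeds 0.5, and only then choose your series.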